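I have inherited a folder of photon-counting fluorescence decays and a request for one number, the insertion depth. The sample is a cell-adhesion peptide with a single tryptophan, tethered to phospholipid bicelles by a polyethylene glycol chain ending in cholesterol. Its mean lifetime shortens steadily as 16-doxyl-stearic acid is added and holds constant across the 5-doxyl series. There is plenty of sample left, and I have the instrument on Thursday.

Ordinarily I would give the residue the depth of the better quencher, but that assumes the quencher stays put. The 16-doxyl group can swing up to the headgroups, and a lifetime cannot tell me where an encounter happened. With no response to 5-doxyl, these decays give no depth.

Thursday should therefore go to acrylamide. I will excite at 290 nm, titrate with and without bicelles, and fit the unquenched-to-quenched lifetime ratio to τ₀/τ = 1 + Ksv[acrylamide]. Comparing Ksv/τ₀ allows for different starting lifetimes. Burial should cut that value sharply, well beyond any change in an untagged control. I also want steady-state spectra, since a peak staying near 350 nm would favor exposure.

Could the peptide simply be floating free? To find out, I will titrate it into bicelles containing di-8-ANEPPS and look for a saturating change in the 455/525 nm excitation ratio at 670 nm emission.

If it is bound, accessible and not blue-shifted, I will report a surface tryptophan. Probe movement is only the likely explanation, so I must also check that 5-doxyl was incorporated.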